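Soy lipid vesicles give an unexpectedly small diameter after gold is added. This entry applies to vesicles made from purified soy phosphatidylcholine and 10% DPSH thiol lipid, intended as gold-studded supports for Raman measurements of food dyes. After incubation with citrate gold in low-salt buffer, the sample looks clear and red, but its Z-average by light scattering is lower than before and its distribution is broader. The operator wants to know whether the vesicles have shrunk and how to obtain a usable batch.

The likely cause is unattached gold, which pulls the average diameter down. DPSH supplies an anionic phosphate along with its thiol. The resulting negative membrane repels citrate gold, and dilute buffer does little to screen that repulsion, so sulfur and gold rarely touch. The remedy is to make the vesicles positive before they meet the colloid.

1. Measure the zeta potential of the gold-free vesicles in your working buffer. A clearly negative reading, often around −35 mV, supports this diagnosis.
2. Prepare new vesicles from phosphatidylcholine, cationic DOTAP and DPSH at about 65:25:10 by mass. Extrude them and verify that they are positive at pH 7. This is the decisive change.
3. Pipette 100 µL of the 3 mg/mL suspension into 220 µL of stirring gold (about 12 nm, roughly 1 mM in gold atoms). Keep stirring at room temperature for two hours.
4. Repeat at several ratios and choose the most heavily loaded one that stays dispersed.
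5. Measure the product beside plain vesicles and plain colloid. The Z-average should gain some 15–45 nm, with polydispersity no higher than about 0.2 and no peak for free gold or clumps. Zeta potential should drop toward +15 mV, and the plasmon band should move about 10 nm to the red once the vesicle spectrum is subtracted. Require these signs together, since the fitted vesicle peak can rise even in an unbound mixture.

If DOTAP would interfere with the dye measurement, use temporary acidification. Bring the original vesicles (9 mg/mL) to a positive zeta potential with 1 M HCl, which may take a pH near 2. Add them to the gold at the same volume ratio, 50 µL every three minutes. Stir for two hours, dialyze overnight against cold Tris, and check the pH. Judge this product by sizing, because its final zeta potential is uninformative. Gold acidified on its own aggregates within minutes.

These figures rest on DOPC formulations and one gold size, so they are only starting points for soy lipid. Include thiol-free vesicles before calling the attachment covalent, since DOTAP can hold gold unaided.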